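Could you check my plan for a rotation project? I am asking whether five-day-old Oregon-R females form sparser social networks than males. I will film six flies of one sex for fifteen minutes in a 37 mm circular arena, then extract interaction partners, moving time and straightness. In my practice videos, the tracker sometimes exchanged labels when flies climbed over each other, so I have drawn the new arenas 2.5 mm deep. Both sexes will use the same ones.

Change the depth to 3 mm before anything is cut. A lid can leave room to walk and still alter behaviour. At 2 mm, flies have fewer partners and female networks fragment more often, which resembles the very result you are seeking. Social effects are broadly similar between the sexes, but locomotor effects are roughly half again as large in females. Sharing arenas therefore does not guarantee fairness, and you cannot assume that 2.5 mm escapes the problem.

The exchanged labels cost you little. Average each metric across the six flies and enter one value per video in your statistics. A swap mostly moves data between flies that you are averaging anyway. Correct a few videos by hand to confirm this, especially for partner counts. Questions about particular individuals would still need full correction.

Next, plot occupancy against distance from the wall. Split the arena where the peak ends, about 3 mm in, and report both zones, because central changes can vanish in overall values.

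Support for 3 mm is limited to one strain, so pilot a second height if your females are unusually large.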